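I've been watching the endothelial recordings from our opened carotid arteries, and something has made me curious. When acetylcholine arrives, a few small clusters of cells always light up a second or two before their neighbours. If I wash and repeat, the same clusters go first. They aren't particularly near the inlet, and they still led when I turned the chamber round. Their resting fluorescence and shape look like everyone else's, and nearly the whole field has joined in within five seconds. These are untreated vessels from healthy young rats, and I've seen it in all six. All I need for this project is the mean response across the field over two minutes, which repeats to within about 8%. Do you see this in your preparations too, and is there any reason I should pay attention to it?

I don't have preparations of my own, but this matches published behaviour of healthy endothelium, and it needn't change your measurement. Calum Wilson, John McCarron and colleagues have described clusters of cells with differing acetylcholine sensitivity in intact rat arteries, including the carotid. The most sensitive respond first, and others join as the concentration rises and signals spread.

Your clusters probably have more muscarinic receptors or more responsive IP3 signalling, neither of which would show in their shape or resting fluorescence. Turning the chamber round argues well against a delivery artefact.

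A lead of two seconds barely affects a two-minute mean, and 8% repeatability is good, so carry on. It would matter mainly if you moved to near-threshold doses, where the mean also reflects how many cells respond, or compared diseased vessels or gap junction blockers. For now, use the same field for repeated applications and keep the raw movies, so you can map onset times later if curiosity wins.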